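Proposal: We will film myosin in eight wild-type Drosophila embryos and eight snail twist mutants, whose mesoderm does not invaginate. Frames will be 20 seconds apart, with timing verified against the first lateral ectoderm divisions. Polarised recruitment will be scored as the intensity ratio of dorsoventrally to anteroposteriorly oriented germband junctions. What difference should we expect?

Review: Staging error would be the usual objection, but the divisions give you an independent clock.

My concern is that the groups differ in geometry, which also enters the ratio. Any such side contribution gets mistaken for the property under study. In Hi-C, which sequences DNA contacts, total reads overstate the inactive X chromosome's copy number, possibly because its folding changes how many contacts are recovered.

Here wild type may look more polarised, with mutants trailing by several minutes early in extension. You might wrongly infer that force recruits myosin.

Invagination can drag already enriched junctions into the dorsoventral class, improving the ratio with no recruitment. Published results are mixed, so please check this in your embryos. Measure each cell's unprojected amplitude, the size of its twofold variation in junction intensity with angle, whichever way it points. Compare that amplitude and its rate of change, using embryos as replicates, and report alignment separately. If rotation explains the lag, these curves should nearly coincide. Give confidence intervals, since small effects could remain.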